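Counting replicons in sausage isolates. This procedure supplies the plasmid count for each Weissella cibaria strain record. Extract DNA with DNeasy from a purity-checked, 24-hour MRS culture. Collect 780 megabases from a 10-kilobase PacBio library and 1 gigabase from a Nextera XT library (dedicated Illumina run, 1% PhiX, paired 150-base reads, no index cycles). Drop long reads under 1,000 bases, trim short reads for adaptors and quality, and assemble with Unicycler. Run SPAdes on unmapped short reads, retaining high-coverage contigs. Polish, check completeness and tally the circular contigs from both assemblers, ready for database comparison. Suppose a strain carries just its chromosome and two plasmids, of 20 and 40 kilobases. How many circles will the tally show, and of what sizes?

Expect four circles: the chromosome (roughly 2.4 megabases), the 40- and 20-kilobase plasmids, and a 5.4-kilobase circle that is the PhiX control.

Without index cycles, no demultiplexing separates PhiX from the sample, and adaptor and quality trimming leave its reads in place. One percent of a gigabase gives roughly 1,900-fold coverage of its circular, 5,386-base genome. Either Unicycler assembles it, or its reads remain unmapped and SPAdes recovers it as a high-coverage contig. The record would therefore show three plasmids instead of two.

Remove reads matching PhiX before assembly. For existing tallies, exclude the small circle after confirming that it matches PhiX174 and lacks PacBio support.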